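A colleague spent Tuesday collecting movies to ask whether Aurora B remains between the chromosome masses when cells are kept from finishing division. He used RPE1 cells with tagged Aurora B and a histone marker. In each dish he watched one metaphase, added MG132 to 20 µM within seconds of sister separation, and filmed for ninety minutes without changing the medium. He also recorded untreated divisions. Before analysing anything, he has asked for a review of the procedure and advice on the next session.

The dosing procedure is sound, and he can use it again unchanged.

The main thing to review in such an experiment is whether the drug could act before the remaining cyclin B was destroyed. In Drosophila S2 cells it could not, because addition at onset is roughly 30–60 minutes too late. Those cells have to be marked in numbers, dosed together in metaphase, and selected if they separate about 30–60 minutes afterwards. He used RPE1, however, where addition at onset or 1–2 minutes earlier is effective. A delay of 1–2 minutes would have been a problem, but he dosed within seconds.

For the next session, he should again prepare the drug beforehand, follow one metaphase in a fresh dish, and bring the medium to 20 µM as the sisters part. He should log both onset and addition, leave the drug in and keep recording.

The analysis can proceed in the ordinary way.

1. He should determine from the untreated divisions when chromosomes decondense and nuclei reform.
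2. He should count a treated cell as arrested if its chromatids stay separated and condensed, without nuclear reformation, long past that time.
3. He should make that judgement from the entire recording. Arrested cells often regain a metaphase-like appearance, so the last frame can mislead.
4. He should measure midzone Aurora B only before that rearrangement, and before either chromatid mass builds a spindle of its own.
5. He should compare those measurements with untreated anaphases, describing the arrest as an anaphase-like state with persistent Cdk1 activity.

One extra dish would let him confirm the nature of the arrest. After holding a cell for 30–60 minutes, he should add the Cdk1 inhibitor RO-3306 to 10 µM and look for almost immediate exit. If a line with tagged cyclin B1 is available, that signal should also remain detectable during arrest.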